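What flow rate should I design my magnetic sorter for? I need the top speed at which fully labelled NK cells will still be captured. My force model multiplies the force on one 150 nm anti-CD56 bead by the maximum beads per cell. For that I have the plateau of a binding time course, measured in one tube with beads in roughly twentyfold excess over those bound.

First remeasure the maximum by relabelling the same cells with fresh beads until their load stops increasing. Use 30-minute rounds at 4°C, pelleting and discarding the old suspension between them, with antigen-negative cells alongside. Three rounds often suffice.

One incubation can leave cells half loaded despite your excess, possibly because few beads are good binders. Your predicted force, and hence the allowable flow, would then be about half what is achievable. Evidence across products is thin, so use your measured final count in the model, and label the same way when sorting.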